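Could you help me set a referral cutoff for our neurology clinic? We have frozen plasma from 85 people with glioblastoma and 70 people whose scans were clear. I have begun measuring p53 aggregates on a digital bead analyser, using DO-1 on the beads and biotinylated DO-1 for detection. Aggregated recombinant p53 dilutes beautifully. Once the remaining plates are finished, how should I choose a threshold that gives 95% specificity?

Hold the remaining plates, because your cutoff depends on settling the detector first. Using DO-1 twice excludes monomers, but normal p53 dimers and tetramers also repeat its epitope. They are the likely reason this pairing reads high in controls, and no threshold can repair that overlap.

Keep your beads and try biotinylated PAb240, which recognises a site exposed by unfolding. Run both detectors at 0.3 µg/mL on at least ten cases and ten identically collected controls. Adopt whichever separates the groups while leaving controls near the blank. Expect that to be PAb240, despite a severalfold weaker signal. Your recombinant dilution series would favour the wrong detector.

Then measure everyone with the chosen pair, check that separation survives normalisation to total protein, and investigate extreme values for anti-mouse antibodies. Take the controls' 95th percentile as a provisional cutoff. Evidence for this assay across centres is lacking, so test that threshold on independent samples. A positive result could also reflect another brain tumour, and unfolded monomers may contribute to it.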